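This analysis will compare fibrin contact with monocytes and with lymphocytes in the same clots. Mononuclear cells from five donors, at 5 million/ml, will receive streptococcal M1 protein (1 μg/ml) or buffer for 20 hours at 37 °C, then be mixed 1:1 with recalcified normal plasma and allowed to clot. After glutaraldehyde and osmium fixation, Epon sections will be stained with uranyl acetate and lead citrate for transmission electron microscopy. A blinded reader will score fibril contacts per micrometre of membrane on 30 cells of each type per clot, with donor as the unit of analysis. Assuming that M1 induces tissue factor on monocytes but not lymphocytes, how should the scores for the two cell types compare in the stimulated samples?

Your score will depend on where fibrin forms and what holds it there. Tissue factor starts coagulation on the monocyte membrane, which can also support prothrombinase assembly and bind fibrin through integrins such as Mac-1. Both effects favour fibrils on that surface.

M1 does bind fibrinogen and can form aggregates with it, so some apparent fibrin could be such complexes. However, even without washing, you have only 0.5 μg/ml M1 after mixing, against roughly 1 to 1.5 mg/ml fibrinogen. That is about one M1 molecule per several hundred fibrinogens, in a sample where thrombin will convert most of the fibrinogen to fibrin. Complexes would have to be heavily concentrated on monocytes and resemble fibres to dominate the count, which is unlikely. A parallel sample with hirudin would reveal any thrombin-independent deposits.

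Thrombin also diffuses, so clotting won't stay confined to the cells that start it. Lymphocytes will be trapped in the same network and acquire incidental contacts. To erase the difference, though, that background would have to overwhelm both early local fibrin formation and adhesion to monocytes. It is more likely to narrow the gap, particularly since you count fibrils touching the membrane and correct for membrane length.

I would expect monocytes to score higher than lymphocytes in the stimulated clots, with fibrils concentrated at their surfaces and fewer, but not zero, contacts on lymphocytes. The size of the difference can't be predicted from tissue factor expression alone. Compare the monocyte-minus-lymphocyte difference for each donor with that in the buffer clots, since monocytes may bind more fibrin even without stimulation. A wider gap after M1 is the result that supports an induced effect.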